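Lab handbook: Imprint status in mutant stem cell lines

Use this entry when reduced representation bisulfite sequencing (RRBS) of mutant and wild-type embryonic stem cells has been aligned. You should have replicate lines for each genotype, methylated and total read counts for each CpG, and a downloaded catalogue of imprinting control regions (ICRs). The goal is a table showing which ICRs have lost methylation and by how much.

The coordinates here come from someone else's data, while RRBS reads come in patches. Catalogue edges are approximate, so a patch carrying nearly all of a locus's signal can land between two intervals or just beyond one. Strict overlap silently drops it. Steps 2 and 4 therefore matter most.

1. Test CpGs genome-wide before intersecting, so that outside sites survive. Require at least 20 reads in every sample, a difference of at least 25 percentage points, and q ≤ 0.01.

2. Plot all covered CpGs at each ICR, including nonsignificant sites, gaps and 1–2 kb flanks. Count tested and hypomethylated sites inside, between and beside intervals. This separates missing reads from misplaced edges, and must precede any verdict of "unassessable".

3. Look for roughly 50% methylation in wild type with severe mutant loss. For maternal ICRs, prefer a maternal-only mutant, because zygotic DNMT3L loss lowers methylation at many nonimprinted sites.

4. Merge a locus's intervals when the intervening CpGs show that pattern. Extend edges to the last CpG of an adjoining run that shows it across replicates, stopping where pattern or coverage ends. Avoid uniform padding, which can dilute scores with nonimprinted DNA.

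5. Fix the boundaries for all samples to keep them comparable. Calculate 100 × methylated reads / total reads per CpG. Average all sites adequately covered in every sample, since using only significant ones exaggerates loss.

6. Report each revision with original and revised scores and CpG counts. Wild type should stay near 50%, and added sites should resemble well-annotated ICRs. Having few significant sites does not prove retention.

Most intervals will need no change. Evidence for this procedure is limited, and choosing edges in the scored samples can inflate effects, so confirm important revisions in independent lines or with allele-specific data. These working boundaries do not map functional elements, recover unsequenced DNA or locate imprints that controls have already lost.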